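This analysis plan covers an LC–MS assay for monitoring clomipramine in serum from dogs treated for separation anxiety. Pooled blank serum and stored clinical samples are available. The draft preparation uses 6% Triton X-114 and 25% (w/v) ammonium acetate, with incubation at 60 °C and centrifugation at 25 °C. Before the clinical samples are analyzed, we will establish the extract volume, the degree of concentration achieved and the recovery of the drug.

The priority is to measure the surfactant phase free of aqueous liquid. In plasma, 20–30% ammonium acetate can leave this phase suspended between two aqueous layers. Collecting the top would then miss the extract, while decanting alone would keep the salty bottom layer with it. Evidence for this arrangement is limited to one plasma system, so we will establish the order in canine serum directly.

1. We will process pilot tubes of pooled serum, count the layers and identify the surfactant by its viscosity.
2. The upper aqueous layer will be decanted, measured as Vupper and saved.
3. Whenever three layers form, a microsyringe will be advanced to the base of the tube, and the lower aqueous layer will be removed slowly, measured as Vlower and saved. No solvent may be added before this is complete. Tubes with two layers and surfactant underneath need only decanting.
4. The isolated phase will be centrifuged again, and any remaining aqueous liquid removed. Its volume, Vs, will then be recorded, and a known amount of ethanol added.
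5. We will report the phase ratio as Vs/(Vupper + Vlower) and theoretical preconcentration as Vsample/Vs, defining Vsample as the serum volume. The ethanol dilution will be applied separately.
6. Recovery will be calculated by comparing serum spiked before extraction with blank extracts spiked afterward. The saved layers will be assayed for lost drug, and matrix effects will be assessed independently.

Replicate agreement will not count as proof of clean isolation. Omitting step 3 could reproducibly understate preconcentration by a factor of 1 + Vlower/Vs, which is twofold if the volumes are equal.

We will also try 10% salt and adopt it if it provides two layers and sufficient recovery. Because clomipramine is basic, a higher pH will be tried before returning to more salt. Any change in salt, surfactant, matrix, pH or temperature will trigger a new pilot inspection.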